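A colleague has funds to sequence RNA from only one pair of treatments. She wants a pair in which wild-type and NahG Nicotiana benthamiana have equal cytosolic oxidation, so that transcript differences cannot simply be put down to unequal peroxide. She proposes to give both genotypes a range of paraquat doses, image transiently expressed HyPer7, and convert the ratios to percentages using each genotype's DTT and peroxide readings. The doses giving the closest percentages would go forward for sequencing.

The matching would build in the imbalance she hopes to remove. In NahG cytosol, 10 mM DTT drives the HyPer7 ratio up within three minutes, while the wild-type ratio goes down. With a falsely high minimum, NahG leaves score as less oxidised than they are, so equal percentages could pair a more oxidised NahG sample with a less oxidised wild type. The tops of the scales differ as well, because NahG cytosol responds more strongly to peroxide.

She should record R = F488/F405 for both dose series under identical settings, with water-infiltrated wild-type leaves in every session. Each reading should be divided by the mean of those wild-type mocks, and plotted against dose with plants as replicates.

Using DTT for the wild type alone would leave the genotypes on different scales. In future comparisons of other lines, it should set the minimum only after it clearly lowers the ratio against water in every group. Here, she should sequence the pair of doses whose ratios relative to wild-type mock agree most closely.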